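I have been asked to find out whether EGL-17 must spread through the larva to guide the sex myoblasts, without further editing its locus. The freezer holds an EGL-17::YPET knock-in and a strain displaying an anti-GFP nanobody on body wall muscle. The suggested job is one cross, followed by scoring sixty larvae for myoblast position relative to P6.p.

If those larvae looked normal, I could not say why. The nanobody recognises YPET and traps Wnt, yet it can leave tagged EGL-17 uncaptured. I will instead put EGL-15(5A), the isoform this ligand uses, in muscle under myo-3. My first images must show ligand on nearby muscle with the transgene and none without it. Next I will measure ligand within correctly positioned myoblasts against stage-matched controls, keeping distance from the source comparable. Only then will I interpret positions, expecting roughly half to be wrong because some ligand still gets through.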